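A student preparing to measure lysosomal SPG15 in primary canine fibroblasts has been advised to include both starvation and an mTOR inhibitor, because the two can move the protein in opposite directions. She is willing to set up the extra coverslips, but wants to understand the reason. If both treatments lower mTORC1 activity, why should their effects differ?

The mechanism is unsettled. In cultured human cells, starvation releases mTORC1 from lysosomes and recruits AP-5/SPG11/SPG15, whereas Torin1 or rapamycin leaves mTORC1 in place and drives the complex off. Retained mTORC1 may block binding, or the drugs may alter nucleotide loading of the Rag GTPases. Simply removing lysosomal mTOR by RAPTOR knockdown does not increase SPG15 recruitment.

A direct comparison works under either explanation. Presuming no direction in canine cells, she should run fed, starved and 250 nM Torin1 cultures together for one hour, co-stain SPG15 and mTOR, and compare each treatment's puncta count with fed.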